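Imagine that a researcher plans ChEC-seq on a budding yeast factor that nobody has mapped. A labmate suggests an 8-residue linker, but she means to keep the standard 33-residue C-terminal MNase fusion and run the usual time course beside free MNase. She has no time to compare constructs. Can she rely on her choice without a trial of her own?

**Can she skip the linker trial?**

Yes. The 33-residue linker, with its triple FLAG tag, is the default when no comparison can be run.

**Why couldn't she do the same with 8 residues?**

Some factors keep their pattern after shortening, but it can also remove detectable cleavage, for reasons still unknown.

**What would justify switching?**

She would need a gel of DNA from sequence-verified long, short and free MNase strains, before and 2.5 minutes after calcium, showing the short fusion smearing more than free MNase. For now, she should build the long fusion.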